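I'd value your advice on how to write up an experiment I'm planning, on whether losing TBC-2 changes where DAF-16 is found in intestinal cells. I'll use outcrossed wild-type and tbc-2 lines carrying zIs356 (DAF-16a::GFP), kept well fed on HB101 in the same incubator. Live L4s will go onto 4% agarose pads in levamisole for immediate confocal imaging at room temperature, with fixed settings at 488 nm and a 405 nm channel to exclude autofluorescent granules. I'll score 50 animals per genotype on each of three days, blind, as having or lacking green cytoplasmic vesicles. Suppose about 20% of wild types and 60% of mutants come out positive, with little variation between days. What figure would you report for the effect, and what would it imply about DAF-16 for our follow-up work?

Let's put the counts up first: we have about 30 positive wild types and 90 positive mutants, out of 150 each.

Could mounting create that gap? DAF-16 responds to starvation and stress, with relocation typically developing over roughly tens of minutes or longer. Immediate imaging of small batches takes minutes, and both strains get the same treatment. We would need a fast, strongly genotype-specific response to generate 60 extra positives, which is unlikely.

Now let's compare amounts. As a rough illustration, five vesicles 2 µm across occupy about 20 femtolitres in a cell of several thousand. Even at five times the cytoplasmic brightness, they hold only a few percent of its GFP. An animal can therefore turn positive with little change in the DAF-16 available to the nucleus, especially with an overexpressed reporter. Loss of TBC-2 also enlarges endosomes, which could make labelled ones easier to see. That bears on the mechanism, but the difference in visible vesicles remains real.

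We would report 60% versus 20% of animals with DAF-16a::GFP vesicles, an increase of 40 percentage points (95% interval roughly 30 to 50), or threefold in prevalence, with each day shown. This supports TBC-2 normally limiting the visible accumulation of DAF-16 on cytoplasmic vesicles, without measuring how much protein moves or whether its activity falls. For follow-up, we would identify the vesicles with RAB-5 and RAB-7 markers, confirm them with endogenously tagged DAF-16, and measure nuclear signal and a target such as sod-3.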